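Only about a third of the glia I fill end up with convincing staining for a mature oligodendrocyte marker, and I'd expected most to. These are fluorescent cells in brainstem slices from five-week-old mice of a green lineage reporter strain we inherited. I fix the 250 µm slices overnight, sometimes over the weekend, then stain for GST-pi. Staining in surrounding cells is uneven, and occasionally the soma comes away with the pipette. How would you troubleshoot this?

I'd suspect the staining first, because the surrounding cells are patchy too. Weekend fixation and poor penetration can both contribute. Fix for two to four hours in 4% PFA, store in PBS, then stain free-floating with 0.5% Triton, allowing three days for primary and overnight for secondary. Citrate retrieval or resectioning may rescue existing slices.

Next is the recording itself. GST-pi is soluble and can wash out through the pipette, so keep fills to about five minutes. Withdraw slowly until the membrane reseals, and count cells without a soma as unscorable. MBP or CNP along filled internodes avoids both problems.

Your reporter may also label more immature cells than you expect. Sox10 and Olig2 lines include OPCs, while NG2 or PDGFRα promoter-driven GFP favours them. Confirm the strain by records or genotyping. If it is NG2-CreERT2;GCaMP3, fluorescence can dim with maturation, so choosing bright cells may miss myelinating ones.

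The quickest test is to stain thin, briefly fixed, unpatched sections for GFP, PDGFRα and GST-pi, keeping anti-GFP in a separate channel from native fluorescence. If most natively bright cells are GST-pi-positive, your problem is technical. If many are PDGFRα-positive, it is targeting. Meanwhile, review your existing fills, since parallel internodes identify a myelinating cell whatever GST-pi shows.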